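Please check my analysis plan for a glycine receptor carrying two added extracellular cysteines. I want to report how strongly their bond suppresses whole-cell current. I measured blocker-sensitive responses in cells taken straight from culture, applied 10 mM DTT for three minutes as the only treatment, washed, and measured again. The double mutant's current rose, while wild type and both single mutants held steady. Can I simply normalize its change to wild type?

Yes, go ahead. That normalization can mislead when peroxide irreversibly inhibits through an unpaired cysteine and the loss is credited to a link. Your cells received only DTT, so there is no peroxide damage to account for and no need to try copper instead. The selective increase points to spontaneous bonds.

Calculate R as current after DTT divided by current before. The normalized increase is R_double / R_wildtype, and the suppression relieved is 1 − R_wildtype / R_double. Report it for whole-cell current, since the fractions bonded before and after reduction are unknown.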